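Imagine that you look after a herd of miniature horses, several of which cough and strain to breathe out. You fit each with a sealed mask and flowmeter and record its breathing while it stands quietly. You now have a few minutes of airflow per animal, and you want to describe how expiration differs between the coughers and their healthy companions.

The customary analysis plots flow against volume, which hides anything that takes much time but moves little air. Dogs with severe bronchial collapse illustrate the danger: they can exhale quickly, then trail off at length, without scooping the loop. So put time on the horizontal axis, for both flow and remaining volume. Mark where flow sinks below a quarter of its peak, and divide the expiratory time left by the whole expiratory time. Horses normally breathe differently from dogs, so establish healthy values and check endoscopically before attributing a tail to collapse.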